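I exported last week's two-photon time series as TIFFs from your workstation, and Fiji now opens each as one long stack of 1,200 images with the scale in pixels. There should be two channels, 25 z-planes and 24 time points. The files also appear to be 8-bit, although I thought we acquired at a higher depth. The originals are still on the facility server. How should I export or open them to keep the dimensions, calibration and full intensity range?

Skip the export and open the originals in Fiji with Bio-Formats, which usually recovers the dimensions, calibration and native bit depth. Copy each whole acquisition folder from the server, since metadata often sits in companion files. Choose Plugins, Bio-Formats, Bio-Formats Importer, select the native file or its metadata file, and view it as a Hyperstack with Display metadata ticked. Use a virtual stack if memory is tight.

Under Image, Properties, check for 2 channels, 25 slices and 24 frames, and compare the pixel size, z-step and time interval with your acquisition settings. Data acquired at 12 to 16 bits should open as 16-bit. If the originals do and your exports show 8-bit under Image, Type, the export discarded intensity information, and converting back won't restore it. A dark-looking image usually just needs its display range adjusted, but avoid Apply in Brightness/Contrast because it changes pixel values.

If Bio-Formats can't read the originals, export again from the acquisition software as OME-TIFF or raw 16-bit TIFF, with display scaling and RGB conversion turned off.

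Should you still get one long stack, the count is right, since 2 × 25 × 24 is 1,200. Use Image, Hyperstacks, Stack to Hyperstack and enter those dimensions. Choose xyczt if the channels alternate image by image, or xyzct if you see 25 planes of one channel followed by 25 of the other. Scroll each slider to confirm the order, then enter the calibration in Properties, using the time between volumes as the frame interval.

Save working copies with File, Save As, Tiff, which preserves all of this, and leave the originals untouched. Turn on the macro recorder for the first file so you can batch the rest.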